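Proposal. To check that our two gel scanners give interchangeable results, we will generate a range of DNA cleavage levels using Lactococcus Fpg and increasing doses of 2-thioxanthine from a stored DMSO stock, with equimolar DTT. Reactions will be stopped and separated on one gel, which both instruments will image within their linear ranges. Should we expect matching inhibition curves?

Review. Saturated bands would normally be my concern, but you are staying within both linear ranges.

I also paused over the stored inhibitor, since a solution can come to owe its activity to something other than its labelled contents. This one can form a disulfide that oxidises Fpg's zinc finger despite equimolar thiol, while the pure thione is inactive at 400 µM. A claim about potency or mechanism would need LC-MS of the stock, zinc release rates and an excess-TCEP control.

That chemistry may well occur in your tubes. However, it could bias the comparison only by differing between the things compared, and both scanners see the very same bands. Expect matching curves if the instruments are equivalent. Go ahead as written, and compare the fraction cleaved lane by lane.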